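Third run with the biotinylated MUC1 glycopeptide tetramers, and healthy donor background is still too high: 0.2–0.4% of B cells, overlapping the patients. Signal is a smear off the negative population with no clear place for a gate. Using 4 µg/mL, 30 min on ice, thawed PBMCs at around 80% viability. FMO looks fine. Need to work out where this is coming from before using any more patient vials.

My best bet is nonspecific sticking from too much tetramer, made worse by dying cells. A clean FMO doesn't exclude either, because it contains no probe. I'll use only healthy cells until this is fixed.

First I'll check in the existing files whether the smear shrinks with tighter viability, singlet and dump gates. Next run, I'll thaw with DNase, rest for an hour, Fc block, and exclude dead cells plus CD3, CD14 and CD16. I'll spin the tetramer at about 14,000 g for ten minutes to remove aggregates, titrate twofold from 4 to 0.125 µg/mL, and wash three times. Beads coated with an antibody that recognises this glycoform will confirm the probe works.

The next suspect is B cells binding streptavidin, fluorophore or linker. I'll preincubate for ten minutes with an irrelevant peptide decoy, stain with MUC1 in two colours, and gate decoy-negative double positives. If the smear falls with dilution and also appears on T cells, it's stickiness. If it's confined to B cells and follows the decoy, it's the scaffold.

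Whatever survives could be real, weak glycan binding by IgM cells, which healthy donors also have. An unglycosylated MUC1 tetramer and competition with excess unlabelled glycopeptide should show that. If our glycoform is sialylated, binding to Siglecs (sialic acid receptors) could pass those checks too, so I'd also stain with and without a blocker suited to the linkage, such as anti-Siglec-9 for α2,3. If the binding is real, I'll compare switched memory cells only, with IgG ELISpot as the fallback, and try one seropositive patient before committing more.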